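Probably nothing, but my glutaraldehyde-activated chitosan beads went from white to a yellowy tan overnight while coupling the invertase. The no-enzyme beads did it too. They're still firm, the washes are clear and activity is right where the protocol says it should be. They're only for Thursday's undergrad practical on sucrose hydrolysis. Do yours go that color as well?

Yes, that color is normal for glutaraldehyde-activated chitosan. Glutaraldehyde reacts with chitosan's amino groups to form imines and conjugated products, which turn the beads yellow, tan or even brown depending on concentration, pH and time. Your no-enzyme beads show that it comes from the support, and with firm beads, clear washes and the expected activity, there's nothing to fix.

To keep them in good shape for Thursday:

1. Give them a final thorough rinse, if you haven't already, so the students aren't handling residual glutaraldehyde.
2. Store them at 4 °C, covered in your protocol's storage buffer. If it doesn't name one, 50 mM sodium acetate at about pH 5 suits invertase. Don't let them freeze or dry out, since both damage the gel structure.
3. On the day, rinse them in fresh assay buffer and let them reach working temperature, because cold beads will make the first runs look slow.
4. Portion them by drained weight or bead count so that groups can compare rates, and keep a few portions spare.

The color may deepen a little in the fridge, which is also fine. It stays in the beads, so it won't affect a DNS or glucose oxidase reading as long as students sample only the liquid. Keep the no-enzyme beads too, as they make a ready negative control that looks just like the real thing.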